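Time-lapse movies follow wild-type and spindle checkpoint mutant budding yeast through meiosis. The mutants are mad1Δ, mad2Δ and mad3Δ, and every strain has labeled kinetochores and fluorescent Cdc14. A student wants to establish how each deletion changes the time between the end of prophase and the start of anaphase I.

**1. Which strains could these labels mistime?**

They could mistime mad1Δ and mad2Δ, where Cdc14 release often comes before metaphase I kinetochore splitting. Wild type and mad3Δ keep the expected order.

**2. What should define anaphase I?**

Image Rec8-GFP with red kinetochores in every genotype, and take the first frame in which bulk Rec8 falls abruptly and stays low.

**3. Is one overall duration enough?**

No, because delayed metaphase entry can mask a shortened metaphase. Measure from kinetochore reclustering to splitting, and separately from splitting to Rec8 loss.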